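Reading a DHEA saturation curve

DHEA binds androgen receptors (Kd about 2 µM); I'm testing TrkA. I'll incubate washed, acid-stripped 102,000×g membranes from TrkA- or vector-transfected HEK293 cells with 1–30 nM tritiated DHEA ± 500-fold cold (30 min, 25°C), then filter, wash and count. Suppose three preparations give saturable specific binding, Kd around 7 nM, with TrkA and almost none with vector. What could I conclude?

Your vector membranes account for the host cells and the transfection, so the question is what else TrkA expression could have added. It might induce androgen receptors, but with a Kd of 2 µM they would be only about 1.5% occupied at 30 nM. Even if abundant, they would give a nearly straight line across your range, with no plateau or 7 nM Kd. They are also mostly soluble, and such weak complexes should dissociate during filter washing, so I would dismiss them.

DHEA also partitions into lipid, but that should be nonsaturable, similar in both preparations and removed by your cold subtraction.

The remaining possibility is that TrkA induces or recruits another high-affinity membrane protein. Acid stripping makes a loosely attached partner unlikely, although it would leave an integral one. Direct binding is the simpler explanation, but membranes cannot distinguish the two.

You could conclude that TrkA expression confers saturable, high-affinity DHEA binding on HEK293 membranes, with an apparent Kd near 7 nM, roughly 300-fold tighter than androgen receptor binding. That supports TrkA being the site or an essential part of it. Proving direct contact would take purified TrkA or crosslinking, and showing activation would take a phosphorylation assay.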